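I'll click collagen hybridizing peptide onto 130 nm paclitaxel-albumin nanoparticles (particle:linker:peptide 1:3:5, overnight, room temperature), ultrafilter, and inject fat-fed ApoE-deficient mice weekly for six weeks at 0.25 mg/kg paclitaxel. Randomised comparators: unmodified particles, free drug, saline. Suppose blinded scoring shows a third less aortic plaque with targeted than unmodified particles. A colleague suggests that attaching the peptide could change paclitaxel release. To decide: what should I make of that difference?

Collagen hybridizing peptide binds unfolded collagen in remodelling plaques, while paclitaxel release depends mainly on drug dissolution and its hydrophobic association with albumin. To explain a third less plaque, conjugation would have to alter that release substantially. A 130 nm particle contains roughly thousands of albumin molecules, and this mild, low-ratio coupling adds only sparse, hydrophilic surface peptides, which are unlikely to form a barrier or reorganise the interior. Both groups also receive the same paclitaxel dose.

Altered release is therefore an unlikely explanation. Provided the difference exceeds animal-to-animal uncertainty, I'll conclude that the peptide improves efficacy, most plausibly by retaining particles at damaged plaque collagen.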